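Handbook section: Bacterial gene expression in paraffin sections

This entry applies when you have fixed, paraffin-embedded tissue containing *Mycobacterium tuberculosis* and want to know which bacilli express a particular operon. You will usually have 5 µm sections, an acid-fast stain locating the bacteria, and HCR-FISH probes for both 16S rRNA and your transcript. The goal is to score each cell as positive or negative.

Open the envelope from the outside in. Lysozyme leaves the capsule and mycolic acids standing, so abundant rRNA can stain while scarce mRNA is missed. Treat rehydrated sections in a humidified chamber, using 100 µL with 200 U SUPERase·In, at 37°C unless stated.

1. Remove capsule with 1 µg/mL amylase and 1:1000 pullulanase (pH 5, 1 hour).
2. Loosen lipids with 1% SDS (room temperature, 15 minutes).
3. Cleave proteins and peptides with 10 µg/mL proteinase K (pH 7, 10 minutes), then 30 U achromopeptidase (pH 8.5, 40 minutes).
4. Disrupt mycolic acids with 0.2 M HCl (2.5 minutes).
5. Release them with two recombinant esterases, 1 mg/mL trehalose dimycolate hydrolase and 1.5 mg/mL lysin B (pH 8, 2 hours).
6. Add 10 mg/mL lysozyme (pH 7, 1 hour), since peptidoglycan is now exposed.
7. Only then retrieve RNA in Tris-EDTA (95°C, 15 minutes). Cool gradually, wash and prehybridize without postfixing.

Results differ between labs, so verify the benefit on a known expressed mRNA against a section given retrieval alone.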